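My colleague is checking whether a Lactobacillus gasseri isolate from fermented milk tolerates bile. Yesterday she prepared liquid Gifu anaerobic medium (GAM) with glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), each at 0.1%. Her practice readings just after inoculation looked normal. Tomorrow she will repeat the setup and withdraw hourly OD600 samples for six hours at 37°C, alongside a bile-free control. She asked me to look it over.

I would change one thing: halve the GDCA to 0.05%, which allows six hours of sampling. At 0.1%, GAM cultures can slowly set solid, so her normal starting readings offer no reassurance. Once she cannot withdraw a representative sample, no blank will rescue the measurement. GCA and TCA can remain at 0.1%, and so can TDCA, even though it has the same deoxycholate core as GDCA. Evidence for this gelling is thin, so she should first rehearse all six hours, tilting and pipetting inoculated and sterile tubes hourly.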